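A biochemist would naturally assume that pigment still present after several purifications is built into a photosynthetic complex. Some is only loosely attached, however, and unequal amounts in normal and mutant samples can masquerade as an effect of the mutation. Another gentle spin through a density gradient helps reveal which differences last.

Marine chemists meet the problem when measuring selenium inside algae. Salt water rinses leave selenite on the cell surface, where it gets counted as internal. Adding phosphate to the rinse removes more, probably by competing for attachment sites. In both fields, surviving a clean-up is mistaken for belonging.

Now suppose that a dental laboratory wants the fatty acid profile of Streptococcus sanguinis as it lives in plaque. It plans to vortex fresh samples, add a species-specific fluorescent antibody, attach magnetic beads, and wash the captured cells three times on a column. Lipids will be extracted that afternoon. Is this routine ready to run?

Once again, the only evidence that the material belongs together is that it was purified together. The streptococcus corresponds to the complex or the alga, and any bacteria stuck to it correspond to the loose pigment or selenite. Their fatty acids would be reported as streptococcal, however discriminating the antibody. Simply repeating the separation, which helps with pigment, is unlikely to help here, because the magnet would catch the same clumps. As with selenite, something must loosen the attachment.

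For another bacterium, Lactobacillus acidophilus, the protein-cutting enzyme trypsin can free such passengers, which apparently hold on through surface proteins, while preserving the fluorescent label and magnetic capture. The evidence is narrow, and a plaque organism may behave differently, so the plan needs a pilot.

After binding the beads, the laboratory should wash out any serum and divide the sample. One half gets 0.25% trypsin-EDTA for 15 minutes at 37 °C before its column, and the other goes untreated. If digestion is helping, culture and sequencing should find fewer other species while the streptococcal yield holds. If that yield drops, the digestion should be shortened.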